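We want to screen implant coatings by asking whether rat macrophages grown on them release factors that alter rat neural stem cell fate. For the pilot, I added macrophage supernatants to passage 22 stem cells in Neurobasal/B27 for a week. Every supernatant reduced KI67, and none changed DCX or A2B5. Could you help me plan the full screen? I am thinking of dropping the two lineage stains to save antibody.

Keep those stains until you know that your cultures can respond. With human neural stem cells and monocyte-conditioned medium, Neurobasal/B27 can hide differentiation even as KI67 falls, and prolonged passaging can eliminate the glial response. If rat cells behave similarly, you could wrongly classify coatings as having no effect on fate. The evidence is limited to one human line, so check it in your system first.

1. Thaw stock below passage 10. Plate it in KnockOut DMEM/F-12 with 2% B27 and in your current medium, including a known differentiation inducer in each. This comparison matters most.

2. Collect serum-free supernatant, confirm macrophage viability, and use the same batch in both bases.

3. Apply 5%, 12.5% and 25% for eight days. Match each dose with medium incubated on the coating without macrophages.

4. Fit percent positive ~ conditioning × basal medium × dose + (1 | experiment) for each marker, and inspect the interactions.

Run the screen in a base that responds reproducibly. Until then, treat the pilot's flat markers as specific to that medium and passage.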